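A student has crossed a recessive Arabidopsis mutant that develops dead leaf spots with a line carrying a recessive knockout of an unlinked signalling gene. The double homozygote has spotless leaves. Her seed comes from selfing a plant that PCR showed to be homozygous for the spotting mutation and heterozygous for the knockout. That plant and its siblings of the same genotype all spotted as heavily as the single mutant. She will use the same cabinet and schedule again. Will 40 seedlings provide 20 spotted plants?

Half the parent's gametes carry the knockout, so offspring inherit zero, one or two copies in proportions 1:2:1. If these classes spot at frequencies a, b and c, the spotted fraction is p = a/4 + b/2 + c/4.

When one copy of a normally recessive allele prevents lesions, as sid2 does in atips1, b is zero and p falls to 0.25. Here, however, the heterozygotes spotted fully under the intended conditions. Thus a = b = 1 and c = 0, giving the usual 0.75.

Forty seedlings yield 30 spotted plants on average. Subtracting two standard deviations, 2√(40 × 0.75 × 0.25), leaves about 24, so she can proceed.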